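You might conclude from a blank result that a newly activated yeast gene forms no RNA–DNA hybrids, especially when a constantly active gene tests positive. But the usual assay purifies and digests the DNA first, and the new hybrids probably don't last through that.

Schistosome larvae invite a similar mistake. After protease treatment to admit antibodies, tubulin staining often vanishes from nerves, probably through digestion, while cilia still shine. Each preparation erases its more delicate target and leaves a convincing survivor.

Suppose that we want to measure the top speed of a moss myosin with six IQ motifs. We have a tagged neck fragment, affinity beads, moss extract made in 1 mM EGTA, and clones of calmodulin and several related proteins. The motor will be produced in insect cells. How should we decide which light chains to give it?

Any method that isolates the neck also separates it from its supply of free partners, so those that exchange quickly are undercounted. A tenacious chain would be our control gene or our cilia, tempting us to assign it all six sites and report too low a speed.

For moss that remains a suspicion. With myosin-19, though, a washed EGTA pulldown shows only the tightest chain. Calmodulin probably washes off, despite apparently filling most sites on the active motor in EGTA.

So pull down in both 1 mM EGTA and 1 mM free calcium, against bait without IQ motifs. Test calmodulin whatever appears, since calcium helps recover it from myosin-19 but strips it from some other myosins. Add candidates back to calcium-free gliding assays, separately and mixed, spanning 0–10 µM calmodulin. If calmodulin speeds the motor and excess enriched chain slows it again, coexpress the enriched chain and keep only calmodulin in the buffer, at saturation.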